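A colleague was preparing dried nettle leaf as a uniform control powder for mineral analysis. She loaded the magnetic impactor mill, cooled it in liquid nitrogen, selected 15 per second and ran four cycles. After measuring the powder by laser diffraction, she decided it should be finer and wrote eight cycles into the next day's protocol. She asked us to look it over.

The revision assumes that the fastest setting grinds best. In these mills, a middle rate can give particles about half the size, while additional cycles at full speed may achieve nothing. She should keep four cycles and mill fresh, matching portions of leaf at 8, 10, 12 and 15 per second. The rate giving the smallest surface-weighted mean diameter is the one to keep, and only then should she adjust the time. Evidence for this behavior is limited to dried root, so her own comparison must decide the setting for nettle.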